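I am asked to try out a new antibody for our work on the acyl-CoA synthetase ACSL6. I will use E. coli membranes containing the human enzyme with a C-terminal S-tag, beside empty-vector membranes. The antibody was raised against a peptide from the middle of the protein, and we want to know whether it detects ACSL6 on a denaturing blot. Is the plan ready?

Bacterial cross-reactions are the familiar concern, but the empty-vector lane will identify those. I also notice that a fusion is substituting for the natural protein, and added residues can obstruct a folded molecule's movements. A short C-terminal tag can slow ACSL6 about tenfold compared with an N-terminal one, probably in that way. With labs reporting mixed outcomes, a kinetic study should keep that end native and check against untagged enzyme.

That loss matters only when the answer depends on catalysis. My protein will be unfolded, and the antibody's target lies far from the tag. A sluggish enzyme offers the same peptide as a fast one. I will run the blot with these membranes as planned, looking for a band near 70 kDa that the control lane lacks.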